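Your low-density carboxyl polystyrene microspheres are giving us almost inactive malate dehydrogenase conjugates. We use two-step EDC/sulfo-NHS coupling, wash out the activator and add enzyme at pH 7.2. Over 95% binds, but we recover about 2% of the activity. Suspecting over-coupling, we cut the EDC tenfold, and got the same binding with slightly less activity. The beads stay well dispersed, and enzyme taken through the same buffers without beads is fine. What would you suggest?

The most likely cause is that the enzyme is adsorbing to exposed polystyrene and unfolding. A low-density carboxyl surface leaves plenty of hydrophobic area, and unchanged binding with tenfold less EDC suggests that most uptake is not covalent. Contact with that surface is probably doing more damage than extra covalent bonds would, so further EDC reductions are unlikely to help.

To check, run the procedure without EDC. Similar binding and inactivation would point to the surface. Also add free enzyme to an assay containing BSA-blocked beads, to make sure that scattering at 340 nm isn't hiding activity.

For the next attempt, I'd switch to a hydrophilic bead, ideally one with a PEG or dextran coating, and restore your original EDC level. High-density carboxyl beads are a simpler substitute because they leave less polystyrene exposed. They are less certain to work, so test them beside your current beads at equal enzyme load and contact time.

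To use your present stock, couple BSA first, wash, and attach the enzyme to that layer with a crosslinker such as glutaraldehyde, washing out the excess before adding enzyme. Alternatively, coat with streptavidin, block, and capture lightly biotinylated enzyme. Blocking after enzyme coupling comes too late to prevent unfolding.

It is also worth comparing your current enzyme load with five times as much, since crowding limits spreading and helps keep the subunits together. If hydrophilic beads also give poor activity, try coupling with about 1 mM NADH to protect the active site. Compare conditions by activity per milligram of beads, even if percentage binding falls.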